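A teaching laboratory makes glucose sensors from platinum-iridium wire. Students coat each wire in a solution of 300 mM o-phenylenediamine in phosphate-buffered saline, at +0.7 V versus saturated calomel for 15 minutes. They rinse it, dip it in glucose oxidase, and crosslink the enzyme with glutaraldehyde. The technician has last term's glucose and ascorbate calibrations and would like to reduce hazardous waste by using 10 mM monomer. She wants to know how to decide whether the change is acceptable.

Diluting the monomer is reasonable here, and an ordinary barrier test can guide the decision.

Dilution calls for caution when glucose oxidase is dissolved in the coating bath and must be caught by the growing polymer. A dilute bath can then give a well-sealed film with very little active enzyme, and sensitivity can fall by tens of times. In this class, however, the enzyme is crosslinked on after the film has formed. The bath has no enzyme to trap, and its job is to make a barrier that passes hydrogen peroxide and excludes ascorbate. Because the film seals itself, even a few millimolar monomer usually does that well.

The technician can proceed as follows.

1. Record the current of several bare wires in 1 mM ascorbate.
2. Coat half in 10 mM monomer and half in 300 mM, keeping the potential and time unchanged.
3. Divide each coated wire's current in 1 mM ascorbate by its bare current. A good barrier gives about 0.1–0.3%. Repeat at lower concentrations, because the response is nonlinear. Use these measurements to judge the seal, since the decay of the coating current does not predict blocking.
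4. Measure the hydrogen peroxide slope to confirm that both films let the signal through.
5. Crosslink the enzyme as usual, calibrate glucose toward saturation, and fit the current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is roughly Jmax/KM.
6. On the finished sensors, divide the ascorbate current by the glucose current at 1 mM each.

If the two groups perform alike, she should adopt 10 mM. Reports on monomer concentration differ between laboratories, so this small side-by-side check is worth doing once. There is no reason to keep a nearly saturated bath for the sake of enzyme loading when the enzyme is applied in a separate step.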